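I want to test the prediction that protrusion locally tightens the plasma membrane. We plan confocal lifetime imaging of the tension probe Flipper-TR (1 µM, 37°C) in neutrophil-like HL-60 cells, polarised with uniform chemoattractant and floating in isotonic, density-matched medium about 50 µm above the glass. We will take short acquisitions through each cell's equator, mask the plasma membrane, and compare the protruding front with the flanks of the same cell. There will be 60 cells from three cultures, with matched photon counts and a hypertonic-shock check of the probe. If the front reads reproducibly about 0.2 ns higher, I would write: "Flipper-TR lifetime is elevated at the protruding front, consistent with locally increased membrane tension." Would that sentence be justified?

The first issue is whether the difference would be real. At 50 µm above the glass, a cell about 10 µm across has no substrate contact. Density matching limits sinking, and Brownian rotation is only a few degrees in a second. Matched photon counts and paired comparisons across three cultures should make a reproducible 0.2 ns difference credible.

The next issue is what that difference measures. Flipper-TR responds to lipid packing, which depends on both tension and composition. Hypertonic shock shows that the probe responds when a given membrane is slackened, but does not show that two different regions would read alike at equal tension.

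What matters, then, is how much the author is asserting. Converting 0.2 ns into a tension would need a calibration for these cells, and apportioning it between tension and lipids would need information that this experiment does not collect. The sentence attempts neither. It states that the lifetime is higher at the front and observes that this agrees with a local rise in tension. That is the expected direction in a plasma membrane, and the osmotic check tests it directly in HL-60 cells. A contribution from lipid sorting would leave both parts of the statement true.

The comparison underneath it is also like for like. Because the cells are floating, front and flanks are both free membrane, so any effect of adhesion on packing cannot separate them. They share the same medium, probe loading and optical section, while the mask restricts the analysis to the cell surface. I see no feature of the preparation that would build in the predicted contrast.

Given a reproducible difference, the answer is yes. The imaging can go ahead unchanged and the wording can stand, accompanied by the customary remark that Flipper-TR is also sensitive to lipid composition.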